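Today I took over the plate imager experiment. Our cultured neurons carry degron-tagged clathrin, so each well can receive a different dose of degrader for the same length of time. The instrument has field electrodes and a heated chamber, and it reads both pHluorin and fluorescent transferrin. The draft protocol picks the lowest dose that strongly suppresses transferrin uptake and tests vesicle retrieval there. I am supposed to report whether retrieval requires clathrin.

That dose rule could put me just where the two assays disagree. With gradual clathrin loss, transferrin uptake is largely disabled when about a fourth remains, whereas retrieval hardly changes until lower levels and is nearly abolished around an eighth. Heating the chamber should not be expected to bypass this. Using a degrader gives me no reason to trust the more sensitive assay as proof of sufficient removal.

I need the whole dose range, closely spaced beyond 70% depletion and reaching at least 90%. I'll fix wells after imaging and divide their background-subtracted clathrin signal by that of vehicle wells, since untreated neighbors are unavailable. For retrieval, I'll set baseline to zero and peak to one, then measure the early decay slope. Both assays go on a graph whose x-axis is measured clathrin, because dose alone does not tell me what remains.

Degradation-resistant clathrin should reverse any block. Without a block, I can report only the depletion tolerated. Evidence from different labs is inconsistent, so I must check these approximate thresholds on our plates.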